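When can a preliminary experiment be trusted to guide a larger one? Consider retinal pigment cells exposed to red light in clear buffer. With pyruvate present, their nitric oxide signal rises. With no fuel, light does nothing detectable, possibly because the response depends on respiration.

Or consider carbon granules loaded with sugar to seed a water filter. In a closed flask of groundwater, minerals run short and growth disappoints. In a flowing column the same sugar excels, probably because nitrogen and phosphorus keep arriving. Each result depends on what the surrounding liquid provides.

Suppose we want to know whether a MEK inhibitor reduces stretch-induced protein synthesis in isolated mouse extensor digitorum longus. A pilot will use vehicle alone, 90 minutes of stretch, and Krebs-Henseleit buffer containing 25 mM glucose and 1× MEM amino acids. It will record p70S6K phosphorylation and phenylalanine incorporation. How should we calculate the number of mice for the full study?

The calculation will rest on an output measured in a simplified fluid. Where such a fluid cannot support extra work, the observed effect shrinks, and replication only measures the shrunken effect more precisely. Here the bath occupies the position of the clear buffer or the flask. The pilot would suggest an enormous sample, or no response worth inhibiting.

In this buffer, stretch can switch on mTOR signaling while synthesis shows no detectable increase. Phosphorylation therefore neither validates the medium nor provides a substitute effect size. A nutrient is probably limiting, but it has not been identified, so there is no known single additive equivalent to pyruvate.

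Run the pilot in high-glucose DMEM, replaced every 30 minutes, and confirm that incorporation rises. Use that rise, its variance and the smallest inhibition of interest to calculate numbers. Keep DMEM for the full study, including inhibitor-treated resting controls.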